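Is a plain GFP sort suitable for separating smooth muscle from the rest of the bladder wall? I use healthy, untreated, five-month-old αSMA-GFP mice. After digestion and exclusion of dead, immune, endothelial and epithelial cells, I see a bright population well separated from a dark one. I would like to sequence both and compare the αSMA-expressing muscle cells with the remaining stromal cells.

Yes, sort the live cells on GFP as you planned.

The time to distrust a dark fraction is when the marker has only just switched on. In fibroblasts a few days after an infarct, for example, αSMA protein can be present well before the reporter becomes visible. Many positive cells then land in the negative tube, and you would need an antibody sort or a validated later harvest.

Your animals are healthy, untreated adults. Their smooth muscle has expressed αSMA for months, so GFP has had ample time to accumulate, and nothing is driving a wave of new expression. A delay of a few days has no bearing on this comparison, and fixing the cells would risk RNA quality for little gain.

Set the threshold with nontransgenic bladder digested the same way, exclude doublets, and collect both populations from each animal. Do your usual post-sort purity and marker checks, including Acta2, and then analyze expression with mouse as a blocking factor. Bear in mind that the bright fraction will include vascular mural cells along with bladder muscle.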